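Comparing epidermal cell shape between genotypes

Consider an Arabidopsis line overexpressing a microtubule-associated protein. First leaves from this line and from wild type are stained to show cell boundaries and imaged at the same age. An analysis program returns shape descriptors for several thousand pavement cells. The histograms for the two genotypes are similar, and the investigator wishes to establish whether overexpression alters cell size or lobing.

Each row of such a dataset exists because the program succeeded in enclosing a cell. Large, strongly lobed cells can be missed or cut into pieces, and a genotype rich in them is then pulled toward wild type. Uniform settings and larger samples leave this bias intact. Nor will a constant correction serve, since the error can vary with shape. The essential safeguard is a sample that the program did not choose.

1. Superimpose the outlines on the raw images. Tally missed and split cells among the complete, focused cells of each genotype, and record their appearance.
2. Conceal the genotypes, rule a diagonal across every field, and outline each complete, focused cell touching it in ImageJ. Use about 60 to 100 cells from 7 to 20 plants per genotype in each of two or three replicates.
3. Obtain area, circularity (4π × area / perimeter²) and solidity (area / convex hull area). Both ratios generally fall as lobing increases.
4. Within each genotype, compare the two methods' distributions, especially at high area and low circularity. Because a diagonal favors large cells, also compare detected with missed cells inside the traced sample. Discrepancies on cells measured both ways indicate outlining differences.
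5. Calculate the difference from wild type by each method, with plants as replicates. Adopt the traced measurements if the estimates disagree or detection depends on shape.
6. Label automated lobe counts, lobe widths and principal component analyses as describing detected cells only. Conclude that lobing is unchanged only when the traced confidence interval excludes a meaningful effect.

The evidence for this bias is narrow, and its explanation rests on visual inspection, so its size must be measured for each stain and software version. Where nearly all eligible cells are correctly outlined and the methods agree across all shapes, automated results should suffice.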